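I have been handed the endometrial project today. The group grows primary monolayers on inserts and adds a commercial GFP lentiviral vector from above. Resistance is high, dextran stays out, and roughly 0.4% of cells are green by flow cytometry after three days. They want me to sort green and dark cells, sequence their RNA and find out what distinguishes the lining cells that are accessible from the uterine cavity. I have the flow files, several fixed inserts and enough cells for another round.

The sequencing will describe whatever I sort, so I first need to know where those green cells are. At 0.4%, they could all be unpolarized cells resting on the sheet. Such cells meet the vector first and may display receptors normally kept below the junctions. Resistance and dextran would still look fine. I could end up presenting the signature of lost polarity as a special lining cell type.

Dissociation erases position, projections flatten it, and picking the highest cells favors the wrong ones. I need side views before booking the sorter.

1. I will stain the fixed membranes for nuclei, ZO-1 and E-cadherin and mount them with spacers.
2. I will choose fields beforehand and take confocal slices at most 1 µm apart, from the membrane to beyond the highest cell.
3. With GFP switched off, I will trace the monolayer, judging height locally because membranes ripple.
4. I will examine every green cell in XZ and YZ. It is integrated if its nucleus lies among its neighbors' and it shares their belt. It is overlying if it sits above the belt with cells beneath. Unclear cells and those at edges or gaps get their own columns.
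5. I will compute 100 × integrated positives / all integrated cells, repeat with unclear cells included, and compare with the all-cell figure. About 100 integrated positives gives ±20% relative precision. None among N gives a 95% ceiling near 300/N percent.
6. I will dose unpolarized cultures alongside to confirm that the vector works and gauge their susceptibility.

I cannot simply write off green cells on top, since the sheet might have expelled them after transduction. I will compare overlying numbers with unexposed inserts, fix on days one and two, and inspect apical washes. Green appearing inside first and above later would suggest extrusion.

The evidence for this artifact is only qualitative, and from tonsil cultures, so my own images must decide. If overlying cells contribute little, I can sort. Otherwise, I need a collection method that preserves position.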